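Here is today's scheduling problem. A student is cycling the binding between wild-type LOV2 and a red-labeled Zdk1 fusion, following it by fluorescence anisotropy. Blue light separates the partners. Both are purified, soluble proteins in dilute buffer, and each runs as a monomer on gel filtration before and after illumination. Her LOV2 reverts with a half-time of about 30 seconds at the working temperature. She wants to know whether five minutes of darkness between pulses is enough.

When would we distrust a prediction based on the photocycle? We would distrust it in a cell where cargo must return to a mitochondrial TOM20-LOV2 anchor, particularly after a long exposure. That anchor tends to aggregate, and cargo can remain in the cytosol after the photochemistry has reset.

But look at what is in her cuvette. The proteins are soluble and remain monomeric, so the binding sites are accessible and the partners diffuse freely. We can use ordinary first-order kinetics.

The fraction of LOV2 still in the lit state is one half raised to the power of the elapsed time divided by the half-time. Five minutes is 300 seconds, or ten half-times. That leaves about one part in a thousand. Zdk1 binds the dark form tightly, and it can rebind as that form reappears.

So yes, five minutes is a sensible interval. She should hold the temperature steady, keep stray blue light off the sample, and read the baseline before each pulse as she would in any kinetic experiment. She can go ahead with the proteins she has.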